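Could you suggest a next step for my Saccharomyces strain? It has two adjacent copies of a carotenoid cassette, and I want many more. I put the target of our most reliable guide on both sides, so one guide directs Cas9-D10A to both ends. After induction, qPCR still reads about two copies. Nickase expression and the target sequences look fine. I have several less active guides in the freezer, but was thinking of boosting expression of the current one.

Try weakening one side first. Strong nicks at both ends can stall expansion, so more guide may not help. Leave one target in place and swap the other for one with about a third to half the solo activity. Try a weak target as well, since guides that achieve little alone can greatly boost a strong partner. Location alters strength, so measure each guide singly in the rebuilt strains, alongside the pairs and a no-guide control. Keep whichever pair gains most copies per generation. Few pairs have been tested, so treat that ratio as a starting guess.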